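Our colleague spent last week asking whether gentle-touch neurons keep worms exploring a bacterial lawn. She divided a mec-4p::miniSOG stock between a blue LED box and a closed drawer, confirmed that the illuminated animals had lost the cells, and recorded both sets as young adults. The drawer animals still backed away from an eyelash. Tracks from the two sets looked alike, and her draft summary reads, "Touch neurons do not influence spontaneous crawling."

This conclusion assumes that the drawer animals crawl normally. However, miniSOG can impair locomotion without illumination, even in worms that respond to touch, leaving little for ablation to remove. Reports differ between labs, so she should check this stock directly.

She should record dark carriers beside transgene-free worms of matching background, using undisturbed hermaphrodites on food, and estimate the speed difference with a confidence interval. If carriers already lag, the question remains open and calls for another line. If they keep pace, and the assay detects a mec-4 mutant's lethargy, her negative result carries weight.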